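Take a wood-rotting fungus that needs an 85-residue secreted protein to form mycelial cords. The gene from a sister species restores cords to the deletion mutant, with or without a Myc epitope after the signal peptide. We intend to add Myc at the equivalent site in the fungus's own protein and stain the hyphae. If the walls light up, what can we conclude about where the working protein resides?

Start with what generates each reading. Staining depends on the number of tagged molecules in a compartment. Cord formation depends on the number delivered and on the activity of each. Activity does not enter the first relation, so working and inactive fusions can give identical pictures.

The sister protein cannot supply the missing term. In small secreted fungal proteins, one tag at one site can preserve activity in one ortholog and abolish it in another.

We must therefore measure rescue, with the tag as the only variable. Express tagged and untagged versions in the same mutant, using identical signal peptides and regulatory sequences. The empty-vector mutant sets the floor, and the wild type defines normal cords. Score about three independent lines to allow for variation between transformants.

Failure could reflect delivery or activity, so compare supernatant levels with the untagged protein. Address expression if the fusion is scarce. If it is plentiful, first try another tag, site or ortholog.

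Finally, rescue need not come from the molecules being stained, since some might shed their tag. So image a rescuing fusion beside an untagged control, and conclude that the protein resides in the wall when fraction blots with compartment markers place the untagged native protein there as well.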